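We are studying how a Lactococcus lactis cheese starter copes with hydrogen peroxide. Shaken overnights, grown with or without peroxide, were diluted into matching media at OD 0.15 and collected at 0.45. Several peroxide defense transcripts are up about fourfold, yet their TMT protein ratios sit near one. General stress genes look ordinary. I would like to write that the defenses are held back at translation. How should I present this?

That wording could report a translational block in cells that are translating normally. One third of each sample is inoculum biomass. Aerated lactococci can generate peroxide themselves, so your untreated overnight may have stocked up on these very defenses, possibly beyond a treated overnight that cleared its dose and relaxed. Matching the media cannot prevent that, and quiet general stress genes do not exclude it. This is only a hypothesis for your strain, so test it.

First, quantify the defense proteins in each overnight relative to steadily growing controls, calling the treated level T and the untreated level C. With a constant fourfold mRNA ratio, a stable protein should show a ratio of (T/3 + 8/3)/(C/3 + 2/3). If T were 2 and C were 8, that would be exactly one.

Next, look for abundant control protein despite scarce control mRNA. Standardize RNA and protein log ratios separately, since TMT compresses differences.

Finally, repeat with precultures kept exponential under sustained exposure. Argue for regulation if the gap persists or the measured inocula cannot explain it.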